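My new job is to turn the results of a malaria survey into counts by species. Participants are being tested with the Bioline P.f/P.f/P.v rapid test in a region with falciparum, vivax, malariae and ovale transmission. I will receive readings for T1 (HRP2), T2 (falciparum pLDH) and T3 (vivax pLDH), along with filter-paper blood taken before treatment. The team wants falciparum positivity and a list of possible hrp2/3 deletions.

Above all, I must give T2 alone its own code, "malaria positive, species unresolved". It will count towards malaria positivity and stay out of the falciparum column until confirmed.

The line's name tempts me to write "presumed falciparum". But most malariae and ovale infections with enough parasites seem to give exactly this result, whereas falciparum usually lights T1 too. Even fairly uncommon species could therefore supply most of my lone T2 lines, and each would look like a deletion.

The other codes are simpler. I will take T1, with or without T2, as falciparum and T3 alone as vivax, remembering that neither rules out a second species.

I need four-species PCR on the unresolved samples. My deletion list will come only from confirmed falciparum, and ovale results must reach the clinicians so they can consider relapse prevention. If PCR falls through, I will give falciparum positivity both with and without the unresolved group.

Not every lab sees this cross-reaction, and it may be rarer at low densities. I will check by comparing our band patterns with PCR species.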